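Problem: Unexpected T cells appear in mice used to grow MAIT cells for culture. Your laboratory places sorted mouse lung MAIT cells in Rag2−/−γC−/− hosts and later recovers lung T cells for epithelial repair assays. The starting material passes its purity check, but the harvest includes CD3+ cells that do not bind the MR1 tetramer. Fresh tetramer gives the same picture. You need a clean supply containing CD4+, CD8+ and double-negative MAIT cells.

Likely cause. Conventional T cells carried through the sort have multiplied in the host. A barely visible trace can approach one T cell in ten within two weeks, so a good sort alone is unreliable.

Remedy. Treat the next hosts briefly with antibodies against CD4 and CD8. Do not reject this because your assay needs MAIT cells with those coreceptors. An early course eliminates detectable conventional cells, yet the expanded MAIT population ends up at nearly its usual frequency, with a roughly normal subset mixture. Target expression is a poor guide to lasting loss here, although the reason is unknown. It follows that this treatment will not supply a purely double-negative culture either.

1. Expand MAIT cells in donor lungs by your established bacterial priming procedure, and harvest after seven days.
2. Isolate live CD45+ CD3+ cells that bind MR1–5-OP-RU tetramer by sorting, noting the share of each subset.
3. Deliver 10^5 cells to each host intravenously.
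4. Administer 0.1 mg anti-CD4 and 0.1 mg anti-CD8 intraperitoneally on day 2 and once more on day 5 or 6. Give no maintenance doses.
5. Allow at least 14 days from transfer before harvesting.

Confirming the fix. Leave some pilot recipients untreated. The tetramer-negative population should vanish from treated animals, while their MAIT subsets should resemble those of the input and untreated animals. Judge yield by cell number, because the percentage rises automatically when contaminants go. If a coreceptor signal disappears, first rule out masking, for example with a noncompeting staining clone.

Limits. Subset preservation rests on sparse, descriptive evidence and does not establish unchanged repair activity. Compare re-sorted MAIT cells from both pilot groups in your assay, and include a mock preparation from hosts given only antibodies. Recheck the procedure for other tissues or clones, heavier or longer dosing, earlier harvests, or lymphocyte-replete hosts.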